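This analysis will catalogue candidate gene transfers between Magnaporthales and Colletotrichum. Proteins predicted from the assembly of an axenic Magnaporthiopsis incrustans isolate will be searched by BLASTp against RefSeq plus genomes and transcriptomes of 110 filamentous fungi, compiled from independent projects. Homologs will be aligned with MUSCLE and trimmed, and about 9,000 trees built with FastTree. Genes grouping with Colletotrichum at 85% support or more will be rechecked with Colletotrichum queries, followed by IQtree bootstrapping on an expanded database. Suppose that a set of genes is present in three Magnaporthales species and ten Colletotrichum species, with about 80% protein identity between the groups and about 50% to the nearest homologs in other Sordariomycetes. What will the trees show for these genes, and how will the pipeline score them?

My first thought is whether these genes really lived in the genomes they are assigned to. Stray Colletotrichum DNA entering a culture, extraction or sequencing run would certainly produce a Magnaporthiopsis protein that groups with Colletotrichum. But that DNA would have had no time to evolve, so it should be nearly identical to its source and would usually appear in just one assembly. Here the groups differ at about one residue in five, and the genes occur in three species on one side and ten on the other, drawing on independent projects. I would need repeated contamination by an unsampled, divergent fungus, including in an axenic isolate. That is very unlikely. These look like genes that have been inherited and accumulating substitutions in both lineages for a long time.

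Next I wonder whether they could have arrived by ordinary descent. Magnaporthales and Colletotrichum belong to different subclasses of Sordariomycetes, so each should normally be closer to its own relatives. An ancient duplicate retained only in these two groups could mimic transfer, with the 50% matches being paralogs. However, that requires losses in many intervening lineages, and 80% identity would require strong conservation over that span. It remains possible for an individual gene, but transfer is the simpler explanation for the set, and the expanded database is the appropriate check.

I expect the trees to join the Magnaporthales and Colletotrichum sequences in a strongly supported clade, separated from the other Sordariomycete homologs by a long branch. With 80% versus 50% identity, most alignments of reasonable length should clear the 85% threshold and survive the reciprocal search and IQtree bootstrapping. The pipeline will score them, appropriately, as transfer candidates, most likely from events predating the divergence of the sampled recipient species. Nesting of one group within the other would indicate the donor, whereas two sister clades would leave the direction open.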